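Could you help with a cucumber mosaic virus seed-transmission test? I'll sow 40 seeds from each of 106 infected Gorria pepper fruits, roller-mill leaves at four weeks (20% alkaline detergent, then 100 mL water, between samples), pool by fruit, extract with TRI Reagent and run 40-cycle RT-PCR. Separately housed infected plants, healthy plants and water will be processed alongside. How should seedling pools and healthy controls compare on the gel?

Let's follow the sap. We have 106 pools representing up to 4,240 seedlings, and one systemically infected seedling diluted fortyfold should still be easy to detect. Dilution is therefore a small worry.

The same sensitivity makes the shared mill a larger one. CMV-infected leaf can hold, very roughly, billions of RNA copies per milligram. Even if our wash removes all but a millionth of the residue, thousands of copies could reach the next sample, and 40 cycles can detect tens. Alkaline detergent should disrupt virions, but a brief wash and 100 mL of water need not eliminate short amplifiable RNA from the rollers and their edges. Handling strong positives during extraction adds another route. Separate housing prevents neither, and water only tests the steps it actually passes through.

Would a little carryover change our answer? Seed from infected fruit often carries virus on its coat without the seedling becoming infected, so true transmission may be rare or absent. At 0.1% transmission we would expect only about four positive pools, and a few contaminated ones would match that entire signal. A handful of healthy controls could also miss sporadic carryover.

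Ideally, healthy controls would be blank and only pools containing infected seedlings would give the CMV band. With this workflow, we should expect strong infected controls and quite possibly faint bands of the same size in both seedling pools and healthy controls, even with clean PCR water. Such bands would not show seed transmission, and only process blanks can tell us how frequent they are. We should grind in disposable bags, handle infected controls last and separately, intersperse healthy leaves and record the processing order. We should also keep the seedlings, and count a pool as positive only when fresh tissue from an individual plant confirms it by ELISA or a strong RT-qPCR signal.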